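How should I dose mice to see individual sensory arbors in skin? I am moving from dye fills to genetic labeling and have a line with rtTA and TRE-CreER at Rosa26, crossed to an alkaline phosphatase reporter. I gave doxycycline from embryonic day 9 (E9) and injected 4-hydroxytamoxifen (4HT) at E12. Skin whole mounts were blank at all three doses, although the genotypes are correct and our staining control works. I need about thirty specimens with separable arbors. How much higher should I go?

Test an earlier doxycycline start before going any higher. A Tet-responsive promoter left idle during development can stop responding, probably because it is epigenetically silenced. Since 4HT only activates existing CreER protein, no dose makes up for absent expression.

For retinal labeling with this arrangement, doxycycline needs to begin at E2–E4, even though 4HT is not given until E10–E12. Starting after about E5 gives few or no cells. That window rests on limited retinal evidence and the silencing is inferred, so check it in your tissue as follows.

1. Date pregnancies by plug, because a visible belly comes far too late. Start some dams on doxycycline at E3 and others at E9, with the same 4HT dose. Labeling confined to the early group would point to timing as your problem.
2. Use 1 mg/mL in drinking water until a day after the injection. This is a reasonable pilot concentration, though not an established optimum.
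3. Include doxycycline-only litters for background. For a positive control, give doxycycline from conception plus 4HT. Avoid that schedule for your main cohort, since it allows some recombination without 4HT.
4. Once an early start works, fix the doxycycline schedule and titrate a single intraperitoneal 4HT injection at E12. If the doxycycline-only controls show labeling, lower the concentration or shift the start toward E4.
5. Score equal areas of skin as blank, sparse enough to trace, or crowded, and pick the regimen with the most traceable specimens. Look for patches too. They may reflect early clones that stayed inducible, so a patch need not represent one recombination event.
6. Collect at least N/p specimens over several litters, where N is the number needed and p is the usable fraction in your pilot. For thirty specimens with p = 0.5, that means sixty. Expect some blanks even with a good regimen.

Recalibrate if you change reporters, because their sensitivities can differ a thousandfold.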